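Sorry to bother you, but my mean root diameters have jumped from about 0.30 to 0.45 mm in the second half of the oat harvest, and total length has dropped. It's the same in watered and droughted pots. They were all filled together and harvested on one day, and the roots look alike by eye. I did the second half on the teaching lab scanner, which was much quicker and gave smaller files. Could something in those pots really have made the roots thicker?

It's very unlikely to be the pots. My bet is that the teaching lab scanner was set to a lower resolution, which would explain both the speed and the smaller files. Coarse scans lose the finest laterals and blur neighbouring roots together, so length falls and mean diameter rises in both treatments. A 0.1 mm root is over two pixels wide at 600 dpi, but less than one at 200 dpi.

Open one original image from each half and compare the dpi, or divide the width in pixels by the scanned width in inches. Then work through these in order:

- If the resolution is lower, rescan the second half on the first scanner with the original settings. For future oat harvests, 600 dpi greyscale saved as TIFF is a good standard.
- If the resolution matches, check the lighting and file format. A scanner without a light in the lid casts shadows that widen roots, and heavy JPEG compression smears fine ones. Both call for rescanning.
- If the images look equally sharp, check the software's scale calibration, threshold and debris filter. Those only need reanalysis.

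To confirm it, scan three or four samples on both machines. If the same roots come out thicker and shorter on the teaching scanner, you have your answer, and the missing length should be mostly in the finest diameter classes.

Hold off drying any roots you still have. They will keep for a few days damp at 4 °C, or for months in 50% ethanol. If they're already dried or discarded, downsample the first set to match and reanalyse everything, treating fine root length as underestimated. Include scanner as a block in the analysis. Your drought comparison should still be usable if both treatments were reasonably represented in each half, and dry weights are unaffected.

Next time, scan a measured piece of dark fishing line of known diameter at the start of each session, which catches this in a minute.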